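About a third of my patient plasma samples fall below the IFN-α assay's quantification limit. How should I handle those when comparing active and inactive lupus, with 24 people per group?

Keep them all in, treat them as tied at the lowest rank, and compare the groups with a Mann-Whitney test that handles ties, ideally by exact or permutation calculation. Just give every result below the limit the same value, lower than any quantified result. This assumes one common limit, so if it varies between plates or dilutions, apply the highest throughout.

Report the number below the limit in each group, with medians and quartiles, writing “below the limit” wherever these fall in that range. Plot every patient on a log axis with the limit marked. Comparing the proportions quantifiable with Fisher's exact test makes a useful secondary analysis.

If you need a fold difference or adjustment for treatment, use Tobit regression on log concentrations, censored at the limit. With 48 people, stick to two or three covariates. Avoid dropping the low samples or substituting half the limit before a t-test, since both can bias the answer with this much censoring.

Low plasma IFN-α is common in lupus, so your assay is probably fine. If those samples were diluted, rerun them at the lowest validated dilution. Should differences at the low end really matter, a Simoa assay on spare aliquots from all 48 patients would probably quantify many more.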